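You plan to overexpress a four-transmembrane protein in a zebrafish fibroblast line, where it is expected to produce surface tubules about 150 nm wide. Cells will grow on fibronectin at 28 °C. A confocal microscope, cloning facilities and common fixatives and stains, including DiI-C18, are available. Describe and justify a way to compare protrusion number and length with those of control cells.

The treatment may create a different kind of object from the one found in controls, yet a single measurement must cover both. Probes depend on particular properties of their targets, and variants lacking those properties go unrecorded. Antithrombin, for example, detects only some 3-O-sulfated structures in heparan sulfate, so its binding can vanish while most of the modification persists.

A stain that outlines normal filopodia might similarly miss the new tubules, depressing the overexpressing group's values and understating the protein's activity.

DiI can underfill the tubules induced by M6a, so applying it equally does not guarantee a fair comparison. That evidence is qualitative and concerns one protein, making it grounds for a check here. I would tag the protein and trace the tag, giving controls the same fluorophore on a non-tubulating surface protein. If a shared stain were required, I would combine red tags with NBD-C6-sphingomyelin, accepting it only if stain-to-tag ratios for count and length were within tracing error of one. Finally, I would measure both groups by their tags before and after fixation, and use living cells if fixation reduced either number or length.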